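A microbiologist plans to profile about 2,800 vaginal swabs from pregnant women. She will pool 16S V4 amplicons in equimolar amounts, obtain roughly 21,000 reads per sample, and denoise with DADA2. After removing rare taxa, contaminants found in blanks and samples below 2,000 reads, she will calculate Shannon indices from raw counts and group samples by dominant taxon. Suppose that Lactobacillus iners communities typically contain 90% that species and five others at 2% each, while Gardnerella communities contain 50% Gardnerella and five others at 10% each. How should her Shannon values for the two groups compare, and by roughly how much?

The Gardnerella group should have the higher Shannon index, about 1.5 against about 0.5 for the L. iners group, a difference of roughly one unit using natural logarithms. If her software uses base 2, the values will be about 2.2 and 0.7.

The index is the sum of −p ln p over all taxa. In an L. iners community, the dominant species contributes 0.095 and the five minor species together contribute 0.391, giving 0.49. In a Gardnerella community, the dominant taxon contributes 0.347 and the other five contribute 1.151, giving 1.50.

Using raw counts raises the question of whether unequal sequencing depth could distort the comparison, since shallow samples can miss taxa. That would require some of these taxa to be rare enough to escape sampling. Even at her 2,000-read cutoff, a species at 2% should yield about 40 reads, and at the typical depth it should yield about 420. All six will be detected, and the downward sampling bias at the cutoff is only about 0.001, a thousandth of the gap between groups. Because the index is calculated from proportions, rarefying would leave the answer essentially unchanged.

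Both communities contain six taxa, so the difference comes entirely from evenness. Exponentiating the indices gives about 1.6 equally abundant species for L. iners communities and 4.5 for Gardnerella communities, or nearly three times the effective diversity.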